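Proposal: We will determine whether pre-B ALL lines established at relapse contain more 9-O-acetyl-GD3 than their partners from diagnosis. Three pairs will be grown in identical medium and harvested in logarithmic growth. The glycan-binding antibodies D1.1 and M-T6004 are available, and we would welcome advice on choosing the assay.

Review: These reagents identify a chemical group without identifying its carrier. Separating the carriers may seem too rough on that group, but detection seldom requires full recovery. Even ubiquitin's fragile bond to cysteine remains identifiable after boiling and digestion, provided that it is plentiful and reducing agents are omitted.

Similarly, 9-O-acetyl sialic acid on proteins can endure SDS-PAGE and transfer. Ignore that route, and you might report a glycoprotein difference as ganglioside accumulation at relapse.

Both clones detect numerous proteins in pre-B ALL lysates, probably through related sugars, including a 100 kDa band attributed to sialylated nucleolin and another near 75 kDa. Cell staining thus cannot establish your claim. Please specify mass spectrometry of lipid extracts, with no alkaline step, and accompany any staining with antibody blots of all six lines.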